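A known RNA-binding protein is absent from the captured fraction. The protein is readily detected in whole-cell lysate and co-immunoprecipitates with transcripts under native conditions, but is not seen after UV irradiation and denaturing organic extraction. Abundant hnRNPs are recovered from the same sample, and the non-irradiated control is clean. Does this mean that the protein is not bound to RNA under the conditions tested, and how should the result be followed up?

No. It shows only that too little protein was crosslinked and recovered to be detected. The likeliest explanation is poor crosslinking, because 254 nm light needs close contact between a base and a suitable amino acid. Proteins that bind double-stranded RNA or the backbone often crosslink badly, whereas hnRNPs are abundant and crosslink unusually well. Your controls therefore validate the procedure without establishing its sensitivity for this protein.

The other possibilities, in rough order of likelihood, are these:

- The signal is below detection because only a small fraction is bound. Use three to five times more cells, load the whole captured fraction and compare it with 0.01 to 1% of input.
- The complex is lost or obscured. Residual RNA can smear the band, so digest thoroughly with RNases A and T1 and inspect the whole lane. Very short RNAs may not carry the protein to the interphase, and glycoproteins can stay there after digestion, so blot the discarded fractions too.
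- The native association is indirect or forms after lysis. Native immunoprecipitation cannot distinguish either from direct binding in cells.

A simple next step is to repeat the extraction with 0.1% formaldehyde for 10 minutes in place of UV. This can recover much more RNA-bound protein, though the gain for any one protein is uncertain. Include uncrosslinked and no-RNase controls, and check that histone H3 and actin stay out. An RNase-dependent band supports RNA association in cells, but that association may be indirect.

The most informative test of direct binding is a small CLIP experiment. Irradiate at 0, 150 and 400 mJ/cm², treat lysates with low and high RNase, immunoprecipitate with 1 M salt washes if the antibody tolerates them, and end-label the RNA with a radioactive or infrared label. A UV-dependent smear that collapses toward the protein's size with high RNase supports direct binding, and this is far more sensitive than a western. Confirm that the immunoprecipitation worked and include a knockdown or untagged control.

If that is negative, try 100 µM 4-thiouridine overnight with 365 nm irradiation, which favors different contacts. The fallback is the same formaldehyde fixation followed by RIP-qPCR, which suits double-stranded RNA binders but also captures indirect association. Loss of enrichment with an RNA-binding mutant would strengthen that result. Until then, report the protein as not detected by UV-dependent capture.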